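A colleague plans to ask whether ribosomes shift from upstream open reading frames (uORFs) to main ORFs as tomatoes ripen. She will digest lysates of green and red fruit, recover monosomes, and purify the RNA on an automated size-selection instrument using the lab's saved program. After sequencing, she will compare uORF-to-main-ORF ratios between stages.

Most people would collect 27–36 nt. In Arabidopsis and maize, however, that excludes 21–25 nt footprints, which can cluster near start codons, so short uORFs are probably undercounted, if only modestly. These footprints are usually a minority, with proportions differing among labs, and tomato needs its own check.

For two or three broadly collected replicates per stage, she should calculate ratios from raw in-frame counts, using all footprints and then 27–36 nt alone. A consistent shift that alters her ripening conclusion would justify keeping the broad window. I recommend resetting the instrument to about 20–38 nt.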